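A clinician would expect that resizing brain scans to one template makes patients comparable. In dopamine transporter imaging, however, resizing leaves small-headed people with an oversized target structure. Averaging a fixed number of its brightest voxels then samples only the intense core, and binding reads high. In general, a measurement can reward geometry along with the property of interest.

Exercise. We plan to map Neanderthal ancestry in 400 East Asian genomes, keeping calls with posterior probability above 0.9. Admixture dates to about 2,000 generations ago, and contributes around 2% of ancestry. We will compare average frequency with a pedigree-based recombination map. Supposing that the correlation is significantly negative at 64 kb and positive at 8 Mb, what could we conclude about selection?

Solution. Ask whether the explanatory variable can affect the measuring process itself. If it can, a trend will appear even when the true quantity is constant.

Recombination corresponds to head size, and called ancestry to binding. A tract of 0.05 centimorgans spans 250 kb at 0.2 cM/Mb, but only 10 kb at 5 cM/Mb. Longer tracts are easier to call, so low-recombination regions probably look relatively enriched. This imitates selection favouring Neanderthal DNA, although a real reversal of selection remains possible.

The scans can be corrected by formula, but these maps have no established correction. Different callers agree weakly at tens to hundreds of kilobases, and well only above several megabases, and the fine-scale sign depends on caller and threshold. Report the negative value as a suspected artifact. Repeat the analysis with other callers, other thresholds and mean posteriors. Use Haar wavelets to correlate the maps first with each other, then with recombination, jackknifing over chromosomes. If the positive 8 Mb result holds throughout, and survives a check on gene density, it supports selection against introgression.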